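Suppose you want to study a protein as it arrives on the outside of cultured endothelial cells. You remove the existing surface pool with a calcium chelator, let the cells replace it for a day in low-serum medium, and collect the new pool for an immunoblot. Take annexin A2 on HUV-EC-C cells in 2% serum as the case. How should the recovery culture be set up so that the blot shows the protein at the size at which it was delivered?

Most people would add a plasmin inhibitor, see a 33 kDa band survive, and conclude that they had picked the wrong enzyme. Consider how that band is built.

Throughout recovery, 36 kDa protein reaches the surface and meets two protease activities. One responds to chymostatin. The other responds to plasmin inhibitors and is presumably plasmin. Their products run almost together, so the short band is the sum of two contributions. Block either activity and the other keeps supplying fragment. A surviving band therefore cannot clear the enzyme you blocked, and removing it requires blocking both at once.

The same reasoning suggests a test for other proteins, cells or sera, where the outcome may differ: compare no inhibitor, each alone and both, blotting surface and medium beside lysate. The medium needs its own lanes, since in stripped HUV-EC-C cultures the pair increases release and one soluble fragment while keeping surface annexin A2 almost wholly at 36 kDa.

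For this case, strip with EGTA, then culture for 24 hours in 2% serum containing 30 µM chymostatin and 0.66 µM α2-antiplasmin.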